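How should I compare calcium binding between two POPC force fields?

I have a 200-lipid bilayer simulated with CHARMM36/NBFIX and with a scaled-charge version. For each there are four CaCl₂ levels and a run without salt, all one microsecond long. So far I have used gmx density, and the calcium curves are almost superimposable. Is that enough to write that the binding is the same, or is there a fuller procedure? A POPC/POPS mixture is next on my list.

Writing "the same" would probably hide a large difference. Headgroups and water intermingle, so gmx density cannot distinguish a lipid-coordinated ion from a hydrated one beside it. NBFIX acts on exactly that contact. On POPC it gives far fewer bound ions, and its longest contacts are roughly ten times shorter.

The decisive change is to count contacts:

1. Select every lipid's phosphate and ester carbonyl oxygens.
2. Compute the calcium–oxygen radial distribution function for each model. Use its first minimum, about 0.325 nm, as the cutoff, and make sure small adjustments barely alter the result.
3. In each frame, count ions whose minimum periodic distance to the selection is below the cutoff. An ion bridging three lipids still counts once.
4. Average over frames and divide by 200.
5. Obtain bulk concentration by multiplying the calcium-to-water number ratio farthest from the membrane by 55.5 M. Stronger binding leaves less in solution, even in identically prepared boxes.
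6. Plot bound ions per lipid against bulk concentration, one point per simulation, with an experimental isotherm if available.
7. Confirm that ions bind and unbind many times. A flat count could simply mean they are stuck.
8. Calculate S = ⟨3cos²θ − 1⟩/2 for the headgroup α and β C–H bonds, where θ is the angle to the membrane normal. Subtract the salt-free values and compare with NMR at matching bulk concentration. Too weak a response supports real underbinding.

For your POPS mixture, add the serine carboxylate oxygens, which calcium can prefer under NBFIX. Results with this lipid vary, and NBFIX may match or exceed scaled-charge binding, so compare counts and contact durations in both models at equal bulk concentration. Step 8 is unreliable for POPS because its headgroup is imperfectly described.

Keep your density curves as supporting material, since they capture the water-separated ions that contacts omit.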